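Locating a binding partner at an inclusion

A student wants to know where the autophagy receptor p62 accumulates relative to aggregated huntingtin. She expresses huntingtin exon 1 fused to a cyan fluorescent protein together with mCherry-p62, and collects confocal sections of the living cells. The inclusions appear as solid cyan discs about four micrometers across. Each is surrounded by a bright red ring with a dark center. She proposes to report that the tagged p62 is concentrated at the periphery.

Measure the rings and report them as peripheral enrichment of mCherry-p62. Select the optical section through the middle of each inclusion, confirm that neither channel is saturated, and use cells expressing each fusion alone to check for bleed-through. Draw a line across the center, subtract background, and plot both intensities against distance. Summarize each inclusion as mean red intensity at the rim divided by mean red intensity at the center, and repeat in independent cultures.

A ring calls for more caution when an antibody produces it. In fixed huntingtin inclusions, a center left dark by one clone can be labeled by another against the same domain, so the darkness may reflect an unavailable epitope. Such images should be interpreted only after co-staining for a different epitope.

In this experiment the cells are alive and each protein carries its own fluorophore. Antibody binding plays no part in the image, and a comparison of clones would have nothing to correct. The student's description of where the tagged protein lies is sound.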